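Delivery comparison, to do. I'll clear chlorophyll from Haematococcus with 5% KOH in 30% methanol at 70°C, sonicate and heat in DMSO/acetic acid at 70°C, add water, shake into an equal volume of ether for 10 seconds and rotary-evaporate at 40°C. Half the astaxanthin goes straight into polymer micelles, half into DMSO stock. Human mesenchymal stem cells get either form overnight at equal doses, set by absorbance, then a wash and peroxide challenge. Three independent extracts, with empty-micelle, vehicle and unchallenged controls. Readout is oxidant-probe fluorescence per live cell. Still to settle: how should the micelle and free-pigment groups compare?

Astaxanthin can oxidise, so could the ether and warm evaporation spoil it before dosing? Ten seconds of shaking and a short evaporation at 40°C under reduced pressure are mild, especially beside the earlier 70°C steps. The extract is also split afterwards, so both forms inherit the same small loss, and dosing by absorbance largely discounts bleached pigment. Only destruction of most of the activity would erase the comparison, and these conditions won't do that.

What differs between the groups is delivery. Astaxanthin is practically insoluble in water, and a DMSO stock diluted into medium tends to aggregate and deposit on plastic. Micelles keep it dispersed and available through the overnight incubation. After the wash, protection depends on pigment retained by the cells, which should favour the better-dispersed form. The size of that advantage depends on how readily the micelles enter cells or give up their cargo.

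I'll compare each form with its own challenged control, empty micelles or DMSO, and pair the results within each of the three extracts. Unchallenged cells set the baseline.

I expect the highest fluorescence per live cell in the challenged controls, a reduction with free pigment, and probably a larger reduction with micelles, towards the unchallenged level. A gap between the two pigment groups can be read as an effect of formulation.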